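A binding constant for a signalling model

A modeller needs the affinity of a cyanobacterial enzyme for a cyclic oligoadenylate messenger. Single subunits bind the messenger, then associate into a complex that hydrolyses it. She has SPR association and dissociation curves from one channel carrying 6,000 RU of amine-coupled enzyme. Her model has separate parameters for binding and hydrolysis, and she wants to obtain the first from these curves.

The usual approach divides the fitted off-rate by the on-rate, but this assumes that ligand only leaves intact. Crowded subunits can assemble and provide a second exit through hydrolysis.

Let B be occupied sites, C the ligand concentration and f the fraction of bound ligand in active complexes. If products leave quickly, then roughly

dB/dt = kon × C × (Bmax − B) − (koff + f × kcat) × B.

This has the ordinary 1:1 form, so a good fit gives no warning. It yields

KD,app ≈ (koff + f × kcat)/kon = KD × (1 + f × kcat/koff).

For a tight binder koff is small, so even sluggish hydrolysis can multiply the apparent KD many times. The factor depends on the enzyme and surface, so no fixed correction exists.

Separating the subunits drives f towards zero, provided that monomers are inactive. She should therefore prepare about six surfaces from twofold protein dilutions, plot KD,app against immobilised RU and use the low-density plateau. A non-cleavable analogue has kcat = 0 and should match that plateau at every density, unless its modification changes binding.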